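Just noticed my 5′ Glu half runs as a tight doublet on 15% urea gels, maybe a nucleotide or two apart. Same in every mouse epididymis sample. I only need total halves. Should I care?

No, not for total halves. A tight, reproducible doublet is normal, most likely because cleavage occurs at neighbouring positions in the anticodon loop. Closely related Glu tRNAs or different 3′ phosphate states can also shift mobility slightly.

Draw one box around both bands, use the same box size and background subtraction in every lane, and normalise to your usual loading control on an unsaturated exposure. Just mention in the legend that the two bands were quantified together.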